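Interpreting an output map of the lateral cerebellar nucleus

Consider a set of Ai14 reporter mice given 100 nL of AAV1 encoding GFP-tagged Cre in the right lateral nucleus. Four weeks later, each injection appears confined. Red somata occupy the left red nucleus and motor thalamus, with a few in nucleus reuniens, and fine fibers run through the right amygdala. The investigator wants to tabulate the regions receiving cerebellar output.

Reuniens and the amygdala share an input, the parabrachial nucleus, which surrounds the superior cerebellar peduncle. Fluid favors white matter, and this probably explains how an apparently confined injection can infect parabrachial neurons. Since very little Cre fully activates the reporter, their targets look as convincing as cerebellar ones and may appear in every mouse.

Begin by following the peduncle rostrally. Examine all of the right parabrachial nucleus, including the external lateral part, along with the neighboring cerebellar, vestibular, and cochlear nuclei.

Next, decide how any parabrachial cells acquired Cre. They receive real cerebellar input, so red fluorescence is insufficient evidence of leakage. Photograph nuclear GFP there, in the injection core, and in ventrolateral thalamus at identical settings. Transsynaptic cells are typically faint, while brightness resembling the core points to direct infection.

Then survey parabrachial targets for reuniens somata, dense ipsilateral central and basomedial amygdala fibers, and possibly suprachiasmatic somata. Exclude mice with substantial parabrachial infection or robust labeling of these pathways. Record trace infection in the others and ask whether each unexpected target varies with it.

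Compare the table with conventional tracing. The contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate, and leakage matters little for these established targets. Mark regions with known parabrachial input but no established lateral nucleus input as unresolved until confirmed independently, for instance by retrograde tracing. Occasional cortical or striatal somata may reflect passage across two synapses, and area postrema labeling may reflect blood-borne virus.

In later surgeries, reduce the volume and aim dorsally, accepting that some real targets may be missed.

These precautions rest on limited qualitative evidence. The route is inferred, no safe volume or exclusion threshold is established, and possible leakage does not disprove a projection.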